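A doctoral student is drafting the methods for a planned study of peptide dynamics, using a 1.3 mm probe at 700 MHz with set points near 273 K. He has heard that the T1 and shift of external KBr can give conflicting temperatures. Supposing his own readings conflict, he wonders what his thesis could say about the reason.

**What can he state plainly?**

In setups like his, the readings can differ by about 10 K, and T1 can give a span half again as large as the shift's while following the set points. He should add that results differ between labs and present his own check.

**Can he name a cause?**

No, the cause is unknown. T1 changes little near 300 K, which might magnify small measurement errors, although a constant percentage error would barely alter the span. Local referencing, field drift or equilibration problems are also possible. If methanol's span sides with the shift, T1 is the likely outlier, though methanol involves a different sample and run.

**What should the write-up rest on?**

He should measure both KBr readings at three equilibrated set points, at slow and working speeds, with an independent shift anchor and a repeated first point. He should compare temperatures and spans separately. If they conflict after rechecking referencing and fits, he should run neat methanol under identical conditions, provisionally use the span it supports, and call the discrepancy unexplained. If no two agree, he should report results on every scale.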